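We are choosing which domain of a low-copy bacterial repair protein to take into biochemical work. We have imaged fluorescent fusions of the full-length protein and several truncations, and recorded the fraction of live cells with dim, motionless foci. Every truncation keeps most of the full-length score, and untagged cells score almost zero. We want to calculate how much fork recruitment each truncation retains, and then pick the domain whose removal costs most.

Each score combines specific foci, at frequency p, with background, at frequency b. Assuming independence, f = p + (1 − p)b, so p = (f − b)/(1 − b). Retention is therefore p(truncation)/p(full-length). Raw ratios can hide complete loss, because free fluorophore alone can score around 30%. That level is inconsistent across laboratories, so measure b using unfused fluorophore under the same expression signals. Rank domains only if the full-length excess is reproducible and disappears without replication. Calibrate with subunits of known stoichiometry, since zero retention means only that recruitment is below detection.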